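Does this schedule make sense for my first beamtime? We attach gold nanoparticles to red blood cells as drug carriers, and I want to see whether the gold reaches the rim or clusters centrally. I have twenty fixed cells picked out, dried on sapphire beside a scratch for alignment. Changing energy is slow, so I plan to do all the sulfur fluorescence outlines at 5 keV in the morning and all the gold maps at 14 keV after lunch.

**Best answer:** Batching is fine, but swap the sessions. **Do all twenty gold maps before any of those cells sees 5 keV.**

Your schedule assumes that a fixed, dried cell keeps its size, yet such cells can shrink during a low-energy scan. By the afternoon, gold on the rim could sit well within the morning's outline, and you would read that as central clustering. The scratch tells you how far the substrate drifted, but nothing about how a cell deformed on it. The suspected cause is dose, which for equal fluence is around tenfold greater at 5 keV than at 15 keV.

Here is how I would run the day.

1. Take a micrograph of every target before exposing it. Use unwanted cells for focus and dwell settings, particularly at 5 keV.
2. Ask the beamline scientist for the lowest energy that gives you a strong gold L peak.
3. Run the gold batch and store the whole spectrum at each pixel.
4. Look at the native elements. Red cells are rich in iron, and if that gives a good outline you can cancel the second session.
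5. If you still need sulfur, run it now with the briefest dwell that works, since the cells may shrink as you scan.
6. Repeat the micrographs and measure the cells. Watch for lopsided shapes along the slow raster axis too.
7. Fit the spectra, including the gold M lines near sulfur, and align on the scratch. Compare the sulfur edge with the earlier iron edge. If they are more than about a beam width apart, turn the dose down or use iron or the starting micrograph as your boundary.

This advice rests on qualitative observations, and other groups have had mixed results. You can find out whether it applies to you by scanning one spare cell twice at 5 keV and comparing its edges. The swap itself adds no energy changes between sessions.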